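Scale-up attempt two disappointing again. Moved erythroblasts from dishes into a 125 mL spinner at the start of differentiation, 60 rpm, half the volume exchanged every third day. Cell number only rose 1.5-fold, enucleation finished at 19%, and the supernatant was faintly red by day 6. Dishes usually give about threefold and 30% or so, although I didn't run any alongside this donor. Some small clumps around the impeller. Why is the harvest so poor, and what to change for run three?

My best bet is mechanical damage, since red supernatant suggests hemolysis and the clumps are probably DNA-bound debris. Without parallel dishes, a weak donor remains possible.

1. Drop to 30 to 40 rpm, just enough to suspend the cells, and check that the impeller isn't rubbing the glass. Add 0.1% poloxamer 188 for protection.
2. Feeding may also be limiting. Seed around 5 × 10⁵/mL, exchange half daily, and check glucose and pH.
3. Keep the flask about half full with loose sidearm caps for gas exchange.

Run dishes from the same cells on the same feeds, comparing counts and supernatant color daily. If only the spinner reddens, blame the vessel. If both do, suspect cells or medium. Should it fail again, use shallow static flasks or gas-permeable bags.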